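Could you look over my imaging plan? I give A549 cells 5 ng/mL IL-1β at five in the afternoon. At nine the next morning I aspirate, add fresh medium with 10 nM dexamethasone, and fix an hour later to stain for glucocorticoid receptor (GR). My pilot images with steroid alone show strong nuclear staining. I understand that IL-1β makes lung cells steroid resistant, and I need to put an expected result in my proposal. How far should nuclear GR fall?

As written, expect about 100% of the steroid-only signal. Your morning aspiration removes the IL-1β, and inhibition appears to need both hours of prior exposure and continued signaling during the challenge. Neither alone is likely to give a detectable change. Put 5 ng/mL IL-1β in the dexamethasone medium too, and you can expect roughly 70%.

1. Write out the overnight and challenge media for your protocol and any precedent you cite. Borrow an effect size only when both match. "Sustained" treatment may mean that the cytokine was never withdrawn.
2. Run four dexamethasone arms, with IL-1β absent (S), overnight only (P), during the challenge only (C), or in both phases (B). Add vehicle and cytokine-only controls, and change the medium identically in every well.
3. Express each arm as 100 × its nuclear intensity / the nuclear intensity of S. Across independent experiments, estimate (B − P) − (C − S). A negative value indicates more than additive inhibition.
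4. Report nuclear and cytoplasmic intensities separately, and measure total GR. Receptor loss may contribute alongside altered transport, but do not count on the modest overnight depletion to carry the effect through washout.
5. Confirm a decrease by fractionation and immunoblotting, an IL-1β titration, and reversal with 1 µg/mL IL-1 receptor antagonist.
6. Test resistance with several genes. Induction of FKBP51, TTP and IRF8 can fall while GILZ and DUSP1 are spared at your steroid dose.
7. If you care how long the effect lasts, vary the interval between washout and steroid. An unchanged P is informative only when B shows inhibition.

These expectations rest on limited evidence from one line and one washout schedule, so a small residual decrease remains possible. In the proposal, state each prediction beside the contents of its challenge medium.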